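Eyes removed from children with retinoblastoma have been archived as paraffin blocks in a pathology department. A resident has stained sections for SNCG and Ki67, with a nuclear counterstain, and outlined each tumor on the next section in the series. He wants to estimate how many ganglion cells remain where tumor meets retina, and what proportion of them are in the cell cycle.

Proliferating RB1-deficient human cone precursors can express ganglion markers, including SNCG. Suppose a field contains G ganglion cells and C such precursors, with cycling fractions g and c. Then:

Observed count = G + C

Observed cycling fraction = (gG + cC) / (G + C)

Even when g is zero, ganglion cells seem to divide. If C grows faster than G shrinks, a loss looks like a gain.

Recovering G requires a label that separates the two terms cell by cell. Another ganglion marker may label both, and the neighboring section cannot classify the cells being counted.

It follows that nuclei, SNCG, Ki67 and a cone marker must share one section. Try RXRγ, switching to CRX or OTX2 if it labels normal ganglion cells, and confirm tumor labeling. Assign each SNCG signal to its nucleus through a z-stack. Double-positive cells estimate C, and cone-negative, SNCG-positive candidates estimate G. Thus:

Contamination = C / (G + C)

Estimated g = Ki67-positive candidates / all candidates

Check cycling candidates for the progenitor marker VSX2. The scheme is unbenchmarked, and support in patient tumors comes from transcripts, so measure contamination in these specimens.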